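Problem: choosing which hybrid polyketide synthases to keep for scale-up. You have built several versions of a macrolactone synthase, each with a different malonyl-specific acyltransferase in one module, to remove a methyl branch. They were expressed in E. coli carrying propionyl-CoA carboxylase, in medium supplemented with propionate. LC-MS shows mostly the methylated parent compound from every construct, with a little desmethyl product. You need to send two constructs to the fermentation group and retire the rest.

These product mixtures arise because two extender units compete for the swapped module. As a working model, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the module's selectivity. Propionate boosts methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, consumed by fatty acid synthesis and depleted in stationary phase. Even a good malonyl domain can therefore give around twenty times more methyl than desmethyl product. Shortlisting now could discard useful constructs, so mark them all undetermined and retest with more malonyl-CoA.

1. Add the Rhizobium trifolii genes matC, for malonate import, and matB, for conversion to malonyl-CoA. Malonate alone does little. Integration at a neutral site under lacUV5 saves a plasmid. The alternative importers MadLM and MdcF can be toxic when induced.
2. Leave native malonyl-CoA synthesis intact. Deleting bioH and withholding biotin would also disable propionyl-CoA carboxylase.
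3. Grow cultures in rich defined medium to an OD600 of 0.6 and cool to 18 °C. Add 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate, which the other modules still need. Incubate for six days.
4. Compare hosts with and without matBC, each with and without malonate. Report both absolute titres and their molar ratio, with host and feed. Confirm that desmethyl titre itself rises and that the rise needs both genes and malonate.
5. If a ratio barely moves, verify by LC-MS that malonyl-CoA rose before investigating folding or ketosynthase gatekeeping.
6. Choose your two constructs by desmethyl titre and ratio in the supplemented cultures. Titrate malonate at fixed propionate to set their feed, watching for slower growth at high doses.

The ratio can shift over a hundredfold, enough to reverse which product dominates. Evidence across domains is thin, so rely on your own controls. Give the fermentation group the absolute titres too, because a favourable ratio can still come with only about a milligram per litre.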